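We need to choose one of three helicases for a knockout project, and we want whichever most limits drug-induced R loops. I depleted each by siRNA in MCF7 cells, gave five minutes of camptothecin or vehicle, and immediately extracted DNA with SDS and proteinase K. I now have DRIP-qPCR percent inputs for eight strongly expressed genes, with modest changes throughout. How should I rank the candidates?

Most people would calculate drug over vehicle for each knockdown and pick the largest ratio. Here that may pick the wrong helicase. When your detergent arrived, topoisomerase I was caught with a DNA strand open. Once denatured, it cannot close that strand, and hybrids beside the nick appear to come apart during extraction. Vehicle cells are mostly spared, so induction is understated, and the loss need not be equal across knockdowns.

The essential change is to harvest again with a pause for resealing. End the pulse by removing the drug and rinsing with PBS, then return the cells to 37°C in warm medium without drug for 15 minutes. Remove that medium and scrape into room-temperature SDS/proteinase K buffer. Stagger the dishes so that all get the same pause, and record both times.

Spike in a hybrid standard before the pull-down, and calculate the following for each gene.

Induction = (gene % input / spike % input) with drug ÷ (gene % input / spike % input) with vehicle.

Rank the helicases by induction relative to control siRNA. This arithmetic cannot repair your existing data, and RNase H digestion would not reveal what they lost.

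Fifteen minutes has only narrow support, and the role of nicks is unproven, so check these points before committing.

- Harvest some dishes both ways. The pause should enlarge the gains.
- Verify that trapped enzyme clears in each knockdown. Sonicate a 1% SDS lysate made without proteinase K, add 0.1 volume of 2.5 M KCl on ice, and assay your genes in the washed, deproteinized precipitate. If they remain enriched, find the shortest pause that brings them close to background, since extra waiting may cost hybrids.
- Confirm your leading candidate by ChIP of catalytically dead RNase H1 in cells crosslinked at the end of treatment. Helicase depletion could also alter hybrid decay during the pause.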